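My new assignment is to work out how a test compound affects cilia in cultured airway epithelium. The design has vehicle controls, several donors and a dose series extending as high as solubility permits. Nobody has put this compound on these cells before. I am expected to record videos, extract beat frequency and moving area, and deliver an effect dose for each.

Nothing tells me the tissue will survive this range. I am tempted to trust any video with plenty of moving area, but that checks one product of pixel fluctuations against another. Both can stay substantial or climb again after most cells die, perhaps because loose material moves. My curves could then make lethal doses look mild.

So I need health measurements from the very inserts I film. I'll sample basolateral medium for lactate dehydrogenase beforehand, then wash after filming, read resistance, run resazurin and fix representatives. Percent viability is 100 × (sample − blank)/(vehicle − blank), within donor and run.

Low viability backed by high enzyme release, a collapsed barrier or cell loss means destroyed. I'll list those inserts as cytotoxic and withhold them from both curves. Living inserts with little movement stay in the area fit, although their frequency counts only if area exceeds noise and I can see beating.

With no validated cutoff available, I'll try 50% against pilot histology and then freeze it. Refitting at 30%, at 70% and with every insert will show how much that choice matters.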